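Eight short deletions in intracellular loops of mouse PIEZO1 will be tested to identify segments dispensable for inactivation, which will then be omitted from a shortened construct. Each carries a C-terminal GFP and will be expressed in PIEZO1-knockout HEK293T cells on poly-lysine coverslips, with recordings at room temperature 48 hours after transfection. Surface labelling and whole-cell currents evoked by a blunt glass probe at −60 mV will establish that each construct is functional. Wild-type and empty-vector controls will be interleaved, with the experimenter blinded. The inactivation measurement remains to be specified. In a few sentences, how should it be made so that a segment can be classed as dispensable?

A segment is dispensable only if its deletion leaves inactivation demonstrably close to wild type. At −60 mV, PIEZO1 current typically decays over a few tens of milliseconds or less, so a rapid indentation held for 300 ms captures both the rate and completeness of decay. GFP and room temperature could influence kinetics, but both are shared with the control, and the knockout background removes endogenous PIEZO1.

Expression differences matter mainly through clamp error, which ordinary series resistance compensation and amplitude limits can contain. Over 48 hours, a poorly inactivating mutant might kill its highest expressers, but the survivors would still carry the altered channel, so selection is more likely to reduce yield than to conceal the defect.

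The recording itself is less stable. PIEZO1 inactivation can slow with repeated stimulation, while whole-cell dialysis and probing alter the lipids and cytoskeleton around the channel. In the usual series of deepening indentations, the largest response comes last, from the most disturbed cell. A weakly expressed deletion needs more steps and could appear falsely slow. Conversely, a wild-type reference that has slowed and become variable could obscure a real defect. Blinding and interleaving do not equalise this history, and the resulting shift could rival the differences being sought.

Early, well-spaced responses would limit that drift, but would their decay actually be inactivation? The cell can relax beneath a motionless probe, letting channels close simply because the stimulus has weakened. How much this conceals is something only experiments on PIEZO1 could establish, and the data so far are sparse. In some laboratories, markedly impaired mutants give nearly normal poke decay, although findings are mixed and relaxation is only the probable cause.

To check that risk, every deletion should be recorded under cell-attached pressure clamp, using early, well-spaced 500 ms suction steps near saturation. A segment qualifies only if both its sustained fraction and its response to a test pulse after conditioning suction match wild type within preset margins. Normal poke decay alone leaves its role open.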